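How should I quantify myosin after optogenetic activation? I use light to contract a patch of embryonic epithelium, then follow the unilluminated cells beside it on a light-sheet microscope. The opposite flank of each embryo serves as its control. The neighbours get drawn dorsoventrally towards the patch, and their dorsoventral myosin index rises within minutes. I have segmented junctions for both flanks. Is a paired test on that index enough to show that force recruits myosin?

No. Dragging cells rotates their myosin-rich edges towards your scoring axis, which raises the index by itself.

Fit each cell's edge intensities to m + a·cos2θ + b·sin2θ, taking θ from the anteroposterior axis. Get A = √(a² + b²) cell by cell, then average. Run your paired comparison on A and dA/dt, with confidence intervals. Examine |½·atan2(−b, −a)| separately as the misalignment. If only that changes, you are probably seeing rotation.

The literature is divided, so also check whether stretching edges gain myosin density faster than those on the control flank.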